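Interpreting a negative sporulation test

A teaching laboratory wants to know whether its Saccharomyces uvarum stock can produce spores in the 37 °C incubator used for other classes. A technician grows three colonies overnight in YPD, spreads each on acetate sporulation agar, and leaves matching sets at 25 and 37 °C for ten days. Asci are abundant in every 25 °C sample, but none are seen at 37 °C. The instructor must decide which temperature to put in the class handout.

The handout should specify 25 °C. A negative result in the heat deserves a second look when it comes from shaken liquid, because cells near their upper limit may fail there and still sporulate well on solid medium. These cells were already on agar for a full ten days, so that explanation does not apply. The successful controls show that the stock and medium work, and this cold-tolerant species is not expected to sporulate appreciably at 37 °C.

The technician can finish the record in the normal way. Within three days of ending incubation, suspend a quarter of each lawn in 1 mL water and count at least 200 cells twice. Divide asci by the combined number of asci and unsporulated cells, and note four-spored asci separately so that the instructor knows how much material the class will need.

The result should be reported as no sporulation detected after ten days on acetate agar at 37 °C. Locating the exact limit would require intermediate temperatures, but the class needs only the cooler incubator.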